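Why would two dyes given together to an alga end up in different vesicles? It looks like sorting, but the cell wall probably delays one dye, so that early vesicles form before it arrives.

Similarly, RNA from sputum can retain bacterial DNA after passing through a DNA-removal column, probably because unbroken bacteria keep their contents away from it. In both cases, a reagent seems to miss something that it may never have touched.

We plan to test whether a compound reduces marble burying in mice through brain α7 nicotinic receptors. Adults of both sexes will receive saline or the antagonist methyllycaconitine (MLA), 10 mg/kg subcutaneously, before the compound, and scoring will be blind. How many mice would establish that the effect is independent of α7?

This antagonist also has a boundary to cross, and whatever it cannot reach will appear indifferent to it. With the blood–brain barrier as the wall, receptors may stay unblocked, and more mice would only make a false exclusion more precise.

MLA at this dose may occupy only about 16% of brain α7 receptors, so failure to block is inconclusive. Laboratories' results differ, so check before fixing group sizes.

1. Measure brain occupancy by radioligand binding in about four mice per dose, matching route and timing.
2. Choose a nearly saturating blocker. NS-6740, 10 mg/kg subcutaneously, can reach about 98%.
3. Confirm that it blocks a known α7 agonist and alone leaves burying unchanged.
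4. Calculate numbers for a low, reliably effective compound dose.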